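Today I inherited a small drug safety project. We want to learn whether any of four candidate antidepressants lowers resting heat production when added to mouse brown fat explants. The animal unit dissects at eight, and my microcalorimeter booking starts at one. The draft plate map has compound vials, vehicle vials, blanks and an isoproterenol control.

I must get the pieces straight into nutrient-containing DMEM at 37 °C and leave them there until loading. Five hours fits within the six over which basal heat holds up. Icing them, even in BIOPS, could remove half the baseline before any drug touches it, and brief rewarming would not restore it. My isoproterenol control would still pass, because stimulated output survives chilling. The evidence cannot exclude modest losses in warm medium, so I will request some fresh tissue just before one and compare its basal heat per gram with that of my held controls.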